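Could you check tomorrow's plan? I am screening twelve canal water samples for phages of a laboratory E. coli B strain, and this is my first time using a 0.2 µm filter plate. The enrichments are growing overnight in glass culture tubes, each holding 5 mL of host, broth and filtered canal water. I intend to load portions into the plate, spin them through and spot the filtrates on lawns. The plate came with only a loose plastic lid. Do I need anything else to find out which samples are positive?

Your equipment is sufficient. A loose lid causes trouble when hosts grow for hours in membrane-bottom wells resting on a sample. Those wells lose liquid that the reservoir does not reliably replace, so they need adhesive PCR film. Your phages are multiplying in glass tubes, and the finished cultures will spend only minutes in the plate. Use the supplied lid and filter as usual.

1. Grow a fresh culture of E. coli B for the lawns, and let your bottom agar plates come to room temperature.
2. If the enrichments are very turbid, briefly pellet a portion of each so that cells do not clog the membranes.
3. Leave the underdrain attached and stack the filter plate on a sterile collection plate, checking that their well positions match.
4. Load 150 µL per well, provided that both plates hold that volume. Include sterile broth, a host-only culture and a known phage as controls, keeping the known phage away from the samples.
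5. Put on the lid, check rotor clearance, balance the stack and spin at 2,000 × g for 10 minutes. Expect titres within about a factor of two of those from syringe filters.
6. Make tenfold dilutions of the filtrates in phage buffer, changing tips each time.
7. Pour host lawns in soft agar containing 1 mM CaCl2. Once they set, spot 5 µL of each dilution, let the spots dry, and incubate overnight at 37 °C.
8. Call a sample positive when its clearing resolves into separate plaques on dilution, provided that the negative controls have none. Clearing only in the undiluted spot could come from an inhibitory substance. Trust blanks only if the known phage formed plaques.
9. Pick isolated plaques for purification, and refrigerate the remaining filtrates in closed tubes.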